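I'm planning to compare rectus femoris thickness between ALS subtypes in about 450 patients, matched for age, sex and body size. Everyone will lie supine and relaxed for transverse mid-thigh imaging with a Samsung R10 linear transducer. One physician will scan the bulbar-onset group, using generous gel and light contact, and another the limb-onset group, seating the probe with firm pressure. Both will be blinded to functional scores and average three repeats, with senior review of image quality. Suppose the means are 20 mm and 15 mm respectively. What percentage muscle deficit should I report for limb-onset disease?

The arithmetic gives me 5 mm out of 20, or 25%, but I need to ask what those millimetres respond to. Ultrasound measures the distance between the muscle's fascial boundaries while the probe is on it. Relaxed rectus femoris is soft and lies over the femur, so pressure flattens it. Generous gel and light contact preserve its shape, while firm seating reduces the very dimension being measured.

What would I see if the subtypes had identical muscles? The firmly scanned group would still look thinner. To explain the whole gap, pressure would have to compress the muscle by a quarter. As a rough estimate, firm pressure can remove several millimetres from a muscle this size, so it could account for much or all of the difference. Limb-onset disease could well cause more thigh wasting, but that would produce the same signal. Diseased muscle may also compress differently, so I would not trust a fixed correction.

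Every limb-onset patient gets one physician and technique, and every bulbar-onset patient gets the other. I therefore cannot separate subtype from operator statistically, even with 450 patients. Matching and blinding leave the pressure unchanged, three repeats reproduce the same compression, and a compressed image can look excellent on senior review.

I would not report any percentage muscle deficit from these data. The 25% is a difference in measured thickness under different techniques, and it probably overstates any true deficit. Since the study is still being planned, I would have both physicians use generous gel, minimal contact and the same landmark, with each scanning a balanced share of both subtypes. A subset scanned by both would establish agreement. If the scans already existed, I would rescan with light contact, ideally both groups close together in time, and calculate the deficit from those measurements.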